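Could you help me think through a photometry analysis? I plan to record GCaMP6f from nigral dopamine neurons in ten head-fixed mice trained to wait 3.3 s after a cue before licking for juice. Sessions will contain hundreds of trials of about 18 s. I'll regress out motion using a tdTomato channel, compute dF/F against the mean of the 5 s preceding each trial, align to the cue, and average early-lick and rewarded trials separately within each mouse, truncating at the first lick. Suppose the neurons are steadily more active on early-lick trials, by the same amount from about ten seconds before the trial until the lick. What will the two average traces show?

Your 5 s baseline lies entirely inside the period of elevated activity. On early-lick trials, the extra fluorescence is therefore in both F and F0, and subtraction removes it. The larger denominator also shrinks cue responses slightly, probably by a few percent at most. Regressing out tdTomato won't restore the offset.

To preserve it, use an F0 spanning many trials, such as a moving window of several minutes, and compare pre-cue activity directly.

As planned, both averages will sit at zero before the cue and nearly overlap afterwards, until the early-lick trace ends. The real, sustained difference will be essentially invisible.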